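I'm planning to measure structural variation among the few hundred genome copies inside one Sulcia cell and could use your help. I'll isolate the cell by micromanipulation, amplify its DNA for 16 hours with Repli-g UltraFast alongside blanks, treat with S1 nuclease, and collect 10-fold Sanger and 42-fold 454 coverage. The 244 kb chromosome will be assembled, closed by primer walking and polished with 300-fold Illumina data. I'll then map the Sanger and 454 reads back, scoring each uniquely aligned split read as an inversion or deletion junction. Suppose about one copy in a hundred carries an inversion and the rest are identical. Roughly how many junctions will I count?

Start with the real signal. Your Sanger and 454 reads give 52-fold coverage, so an inversion with two breakpoints in 1% of copies yields about 52 × 2 × 0.01, or one junction read. Uneven amplification could easily make that zero or a few.

Now consider what else the Repli-g reaction does. Its phi29 polymerase displaces strands to build a branched network, in which freed 3′ ends can anneal to nearby strands and extend again. This creates chimeras, mostly inversions joining sites within several kilobases, with some apparent deletions. A rough rate is one per 10 to 50 kb. Your reads total about 12.7 Mb, implying roughly 250 to 1,300 artificial junctions, somewhat fewer after alignment filtering.

S1 nuclease cuts single-stranded branches and can reduce chimeras, but it cannot remove junctions already in double-stranded DNA. Even a tenfold reduction would leave dozens. Blanks reveal contamination only, and unique alignment does not help because both halves are authentic Sulcia sequence.

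The finished chromosome should nevertheless be sound, since individual chimeras and copying errors are outvoted at each position. Scoring single split reads gives up that protection.

Expect several hundred junctions, mostly inversions, of which only about one is real. Identical genome copies would give essentially the same count, so this design cannot measure the variation. Amplifying clonal DNA in parallel would show the background, but finding real inversions requires deep sequencing of unamplified bacteriome DNA for recurrent, reciprocal breakpoints, accepting that this measures variation across many cells.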